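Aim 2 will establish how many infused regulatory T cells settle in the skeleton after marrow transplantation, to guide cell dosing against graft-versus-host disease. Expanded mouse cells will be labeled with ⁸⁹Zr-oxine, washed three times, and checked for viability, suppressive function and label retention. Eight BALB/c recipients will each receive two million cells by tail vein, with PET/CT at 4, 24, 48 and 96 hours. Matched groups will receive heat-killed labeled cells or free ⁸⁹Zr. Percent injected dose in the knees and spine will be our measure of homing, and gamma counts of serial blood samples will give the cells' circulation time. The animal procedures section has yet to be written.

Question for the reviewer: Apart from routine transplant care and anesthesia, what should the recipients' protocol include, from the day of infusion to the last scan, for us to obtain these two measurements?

Zirconium that escapes from cells binds avidly to bone mineral, particularly at active surfaces near the knees and in the vertebrae. These are the very sites chosen to measure homing. Some infused cells will die over 96 hours, and others will leak label, so skeletal activity could climb even if few cells settle there. PET cannot cleanly separate marrow from the surrounding mineral in a mouse, and the resulting overestimate could lead to underdosing.

The planned checks do not remove this risk. Three washes should dispose of unincorporated label, and the viability and suppression assays address damage from labeling, but retention in culture cannot predict death in a recipient. Heat-killed cells will probably be cleared quickly by the liver and spleen, while free zirconium arrives as a single bolus. Neither reproduces gradual release from a living graft, so neither gives a background that can simply be subtracted.

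Released label also affects the second measurement. It can circulate on plasma proteins, where a whole-blood count would mistake it for cells and lengthen their apparent circulation time.

Deferoxamine offers a way to intercept it, because it binds zirconium tightly and the complex is excreted in urine. It enters cells slowly and should largely spare their internal label. However, it clears quickly and is unlikely to recover much zirconium already fixed in bone, so a single dose would be inadequate. It also binds iron, which could restrain T cell proliferation and marrow recovery. That argues for a modest dose, although I expect this to distort four days of trafficking less than uncontrolled bone uptake would.

I recommend continuous deferoxamine by subcutaneous osmotic pump, running from just before cell infusion through the last scan, in all groups. I am confident that this will reduce the false skeletal signal, but less sure that it will eliminate it. The applicants should therefore choose the lowest dose that keeps bone activity low in the heat-killed and free zirconium groups. They should also centrifuge each blood sample, count the washed pellet and plasma separately, and calculate circulation time from the pellet.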